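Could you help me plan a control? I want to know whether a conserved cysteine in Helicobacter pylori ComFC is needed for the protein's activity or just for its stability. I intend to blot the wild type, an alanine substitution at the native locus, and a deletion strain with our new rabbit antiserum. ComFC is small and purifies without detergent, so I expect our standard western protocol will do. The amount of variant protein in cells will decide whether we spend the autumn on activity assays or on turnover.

Settle the sample preparation before interpreting the variant. Your standard protocol probably includes boiling, which makes native ComFC undetectable with at least one antibody, even though unboiled extract gives a weak, specific band. You could end up with blank lanes, a discarded antiserum and no answer about stability. Your serum may behave differently, so use its first blot to find out.

1. Prepare wild-type and deletion extracts on ice with protease inhibitors, and measure their total protein.

2. Add SDS sample buffer and divide each extract in two. Boil one half and leave the other unheated. Have the gel ready, because the unheated halves get no heat inactivation of proteases and should be loaded promptly.

3. Run equal amounts of all four samples on one gel, then transfer and probe them together.

4. Find the band that is present in the wild type and absent from the deletion. Trust that comparison over the ladder, since unboiled proteins can run at unexpected positions.

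5. If boiling reduces or removes that band, leave all subsequent samples unboiled. If the boiled band is equal or stronger, keep boiling with this serum.

6. If neither treatment reveals a specific band, you cannot yet say anything about expression. Spike a dilution series of folded, purified ComFC into unboiled deletion extract to estimate how little you can detect.

7. Once the wild-type band is reliable, blot independent cultures of all three strains using the chosen treatment. Normalise to total protein, and include dilutions of wild-type extract to show how large a decrease you could measure.

Then choose your autumn project from that final comparison. If the variant is clearly depleted, investigate its turnover first. If it accumulates to about the wild-type level, go ahead with the activity assays.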